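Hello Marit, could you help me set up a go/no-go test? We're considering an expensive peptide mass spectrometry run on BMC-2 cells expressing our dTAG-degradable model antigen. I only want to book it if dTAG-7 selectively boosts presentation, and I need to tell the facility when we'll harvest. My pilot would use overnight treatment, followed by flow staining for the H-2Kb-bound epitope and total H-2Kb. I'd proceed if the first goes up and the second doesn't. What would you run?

Total H-2Kb rises in BMC-2 cells when dTAG-7 destroys this antigen, so your rule could cancel the booking precisely because the experiment worked. Record that total as an outcome of its own, and keep it out of both the pass criterion and any denominator.

Replace the overnight endpoint with treatments spanning 30 minutes to 30 hours, comparing 1 µM dTAG-7 with 0.1% DMSO. Make sure two hours is among them. Epitope display is highest around then and drifts back to baseline afterward.

Alongside your line, treat parental cells and cells carrying the antigen with no tag. Use separate tubes for the epitope complex, H-2Kb and the non-presenting H-2Db. Take the parental epitope-stain reading off the others, then work out 100 × (1 − untreated/treated) at each time.

Higher totals in parental cells would call for investigating a general drug effect first. A rise in both allotypes confined to expressing cells would suggest further target peptides or effects of target loss. If the epitope climbs while parental totals, H-2Db, and untagged antigen levels and display remain steady, book the run and harvest at the peak.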